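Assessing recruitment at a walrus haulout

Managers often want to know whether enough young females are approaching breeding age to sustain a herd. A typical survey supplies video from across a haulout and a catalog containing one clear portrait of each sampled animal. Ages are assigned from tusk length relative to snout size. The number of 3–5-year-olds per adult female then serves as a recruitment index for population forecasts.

A quick calculation from the portraits is likely to overstate recruitment. Tusks tilted out of the image plane appear shortened by the cosine of the tilt, even in convincing profiles. Some adults consequently score as juveniles, raising the numerator while lowering the denominator. Perhaps a quarter to a third of apparent 3–5-year-olds may be adults.

1. Select animals randomly throughout the herd, because dependent young gather near water.

2. Review about 40 seconds of video before and after each selection frame. Choose the view with the tusk most nearly perpendicular to the sight line, however good the portrait seems. This step matters most, since slight tilt is hard to detect without comparison.

3. Divide tusk length by snout width for frontal views or snout depth for side views. Female classes of 2, 3, 4–5, 6–9, 10–15 and over 15 years begin at width ratios of 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27, or depth ratios of 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Identify calves and yearlings by body size.

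4. Place unmeasurable animals visually into 0–2, 3–5 or 6+ years where possible. Discarding them disproportionately removes the youngest.

5. Score a subsample on both the first acceptable frame and the best one. For each initial class, report the proportion reassigned and the mean signed change with a bootstrap interval. Combine unstable classes.

6. Divide the count aged 3–5 by the count of females aged 6+.

If only portraits survive, use the three broad classes and state that the index is probably still inflated. A bulge in the middle ages does not establish strong recruitment. Evidence on error rates is thin, so use step 5 to gauge your own and apply no borrowed correction factor. Even ideal views leave substantial natural overlap between ages 4–5 and 6–9.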